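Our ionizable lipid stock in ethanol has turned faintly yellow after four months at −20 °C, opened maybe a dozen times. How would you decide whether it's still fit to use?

I'd treat it as suspect and keep it out of important batches until tested. New yellowing usually suggests oxidation, plausible after a dozen openings, although a trace impurity can give visible colour. If the lipid is cheap or the work is for animals, replace it.

Otherwise, I'd check in this order:

1. Warm it to room temperature while sealed and compare it with an unopened vial or the certificate of analysis. Some lipids start pale yellow. Discard it if cloudiness persists.
2. Run HPLC with charged aerosol detection, or LC-MS, against fresh lipid. Look for oxidation products at plus 16 or 32 Da and ester hydrolysis products. Check concentration too, since ethanol evaporates.
3. Make small batches from old and fresh stock side by side, comparing size, PDI, encapsulation and expression in cells. Expression matters most, because aldehyde impurities can modify nucleic acids while the particles look normal.

As a working rule, I'd keep it if purity meets specification and is within about two percentage points of fresh, with expression inside normal assay scatter. Without chromatography, the batch comparison is enough for exploratory work. Without a fresh comparator, I'd reorder.

Store the next stock as single-use aliquots under argon or nitrogen, in amber glass with PTFE-lined caps, at −20 °C or colder.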